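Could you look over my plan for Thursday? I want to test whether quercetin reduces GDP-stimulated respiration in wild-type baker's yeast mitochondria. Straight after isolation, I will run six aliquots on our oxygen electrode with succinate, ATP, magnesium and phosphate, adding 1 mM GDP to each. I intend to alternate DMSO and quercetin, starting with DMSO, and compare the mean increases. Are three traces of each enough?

Change the schedule first. GDP can raise respiration about 2.3-fold in the opening trace but only about 1.25-fold for hours afterward. Including that trace among three controls could make inactive quercetin look nearly 60% inhibitory, and reordering only moves the bias.

Run one untreated GDP trace and report it separately. After 15–30 minutes, repeat DMSO traces until two consecutive increases over baseline agree within your normal repeatability. This check matters because the pattern comes from one laboratory and strain. Then interleave DMSO and quercetin in balanced order, choosing replication from the plateau's scatter. End with DMSO to confirm stability.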